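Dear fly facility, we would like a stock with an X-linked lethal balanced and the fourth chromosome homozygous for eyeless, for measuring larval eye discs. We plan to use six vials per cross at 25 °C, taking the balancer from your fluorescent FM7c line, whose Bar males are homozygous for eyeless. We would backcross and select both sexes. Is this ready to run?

Yes. Since you are replacing both fourth chromosomes in a heavily rearranged background, I did consider whether the balancer depends on either of them. Old stocks can keep essential genes in unexpected places, so that an innocent substitution removes them.

That happens with FM7-A, whose X tip and rDNA are attached to an unmarked fourth. Its males die when two marked fourths displace that chromosome.

For your scheme to fail that way, the balancer males would have to need an unmarked fourth. Ours already live with two eyeless fourths, exactly the genotype you want. Cross them to virgin carriers of the lethal, backcross the lethal-bearing balancer daughters, and found the stock from eyeless balancer males and eyeless carrier females.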